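A chromatin biologist would naturally assume that more MPP8 on a stretch of DNA means more HUSH, the silencing complex to which this protein belongs. But MPP8 also binds independently, and in perturbed cells its signal can rise while HUSH is lost. Following the defining subunit, TASOR, reveals the loss.

In general, a label with more than one possible owner can change hands when the setting changes.

**Apply it**

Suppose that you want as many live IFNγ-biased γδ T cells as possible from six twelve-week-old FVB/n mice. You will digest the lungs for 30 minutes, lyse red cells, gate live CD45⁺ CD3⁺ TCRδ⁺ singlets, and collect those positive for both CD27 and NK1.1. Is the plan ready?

Every collected cell must pass a test devised in another strain. An imported requirement can favour unintended populations while rejecting the intended one.

| Role | Chromatin | Lung sort |
|---|---|---|
| Target | HUSH | IFNγ-biased cells |
| Convenient label | MPP8 | NK1.1 |
| Changed setting | Perturbed cells | FVB/n |
| Other source | MPP8 outside HUSH | Vγ6⁺ cells |
| Better guide | TASOR | CD27 |

The double gate looks stricter, but it discards scarce CD27⁺ cells for no demonstrated benefit, and may concentrate Vγ6⁺ contaminants.

**What to change**

NK1.1 is higher on CD27⁺, IFNγ-biased cells in C57BL/6J, yet higher on CD27⁻, IL-17-biased cells in FVB/n. The reason is unknown. Drop the NK1.1 requirement and take all CD27⁺ γδ cells, placing the boundary with a fluorescence-minus-one control.

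The last row is an imperfect match, because TASOR defines its complex whereas CD27 merely enriches. Confirm, therefore, that your fraction holds few CD3-bright, PD-1-high cells, which would suggest Vγ6⁺ contamination.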